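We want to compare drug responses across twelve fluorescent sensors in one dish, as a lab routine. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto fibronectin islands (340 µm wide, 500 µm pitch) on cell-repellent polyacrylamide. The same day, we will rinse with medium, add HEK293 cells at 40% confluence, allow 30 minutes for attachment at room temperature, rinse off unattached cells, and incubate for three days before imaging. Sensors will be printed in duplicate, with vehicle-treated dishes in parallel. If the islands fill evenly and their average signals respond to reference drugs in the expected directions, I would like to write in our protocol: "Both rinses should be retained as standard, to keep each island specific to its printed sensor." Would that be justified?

I want each island to express only its printed sensor, so I need to follow where cells and virus can go. The polyacrylamide should stop cells crawling between islands, and replication-incompetent vectors cannot spread from transduced cells. That leaves the original virus and loose cells.

Trehalose should dissolve within seconds of wetting. The first rinse could remove loose virus, but it could also sweep concentrated virus over neighbouring fibronectin, where protamine may help it stick. The gaps are only 160 µm, so even a gentle flow of 1 mm/s crosses one in a fraction of a second. I can't tell whether removal or redeposition wins.

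The second rinse should remove unattached cells that might pick up virus and settle elsewhere. But HEK293 cells are weakly attached after 30 minutes at room temperature, so it could also relocate cells that have been sitting on virus.

Neither rinse prevents later release. With a diffusion coefficient around 4 µm²/s, a virion crosses the gap in roughly half an hour to an hour, and it stays infectious for hours. Dilution into the medium helps, but specificity may depend mostly on how firmly the virus stays bound.

Would the proposed results reveal mixing? Even filling only reports attachment. An island with 80% correct cells would still respond in the expected direction, with a distorted amplitude. Duplicates could share the contamination, and vehicle dishes don't identify sensors. Since every dish gets both rinses, I also can't credit either one with a benefit.

So I wouldn't write that sentence yet. I would print a two-colour checkerboard with some virus-free islands, compare both rinses, each alone and neither, and count wrong-colour cells and transduced cells on blanks at day three. I would keep each rinse for specificity only if it lowers those counts.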